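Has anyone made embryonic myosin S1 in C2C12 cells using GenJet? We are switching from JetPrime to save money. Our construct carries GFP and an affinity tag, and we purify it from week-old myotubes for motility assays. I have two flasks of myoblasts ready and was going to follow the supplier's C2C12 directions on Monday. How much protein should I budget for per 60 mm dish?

The detail that matters is that your cells must become myotubes after transfection. The supplier's directions use freshly trypsinized cells in suspension, and those differentiate badly and express little, even if you plate more. Transfect an undisturbed myoblast layer instead, and switch it to differentiation medium the same day. Don't postpone transfection until they have fused, because that also fails.

For each 60 mm dish, do the following.

1. Plate 600,000 myoblasts and let them reach about 95% confluence.
2. Incubate 5 µg DNA with 20 µL GenJet in 500 µL serum-free DMEM at room temperature for 15 minutes.
3. Exchange the medium on the cells for a second 500 µL of serum-free DMEM, then distribute the complexes dropwise. The complexes alone would barely cover the surface.
4. Leave the dish at 37°C for 20 minutes. Doubling the exposure or dose offers no clear benefit.
5. Top up with 5 mL warm growth medium and incubate for 3.5 hours.
6. Wash with PBS and feed 5 mL DMEM supplemented with 2% horse serum, 1 µM insulin, 25 mM HEPES, 1% GlutaMAX, 1% nonessential amino acids and 1% antibiotic-antimycotic.
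7. Refeed daily and collect on day 7, when expression is leveling off and before the layer lifts.

Budget around a quarter of a microgram of purified myosin per dish, with wide variation. Expect roughly a quarter less protein than optimized JetPrime gives, for a little over a quarter of the reagent cost per microgram. About half the motors may be inactive, so allow for two rounds of pelleting with actin and ATP.

The evidence is thin and covers only one tagged motor fragment, so run a pilot. Make sure long myotubes form, compare GFP area times total intensity across five random fields at unchanged settings, and blot samples from several days.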